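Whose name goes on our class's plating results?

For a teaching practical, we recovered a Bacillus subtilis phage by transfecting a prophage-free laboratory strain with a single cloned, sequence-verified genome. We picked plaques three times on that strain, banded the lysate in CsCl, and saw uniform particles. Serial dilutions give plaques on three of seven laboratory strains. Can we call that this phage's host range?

You can. Doubt arises with isolates from natural samples, where two similar-looking phages may enter together and stay together through plaque picking and banding. Those stocks need their genomes counted before traits are assigned to one phage.

Yours began as one verified clone in a host without prophages, so there was no companion to carry along. Plaques at dilution also demonstrate productive infection. List the three strains as hosts under your conditions, and divide each titer by the titer on the propagation strain to obtain the efficiency of plating.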